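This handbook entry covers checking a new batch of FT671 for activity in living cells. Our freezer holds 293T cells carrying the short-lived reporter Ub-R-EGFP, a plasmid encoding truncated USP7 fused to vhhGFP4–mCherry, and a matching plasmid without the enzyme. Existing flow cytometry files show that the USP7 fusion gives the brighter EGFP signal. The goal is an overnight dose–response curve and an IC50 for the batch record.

1. Introduce R35Q into the nanobody before testing any compound. Tightly bound USP7 protects the reporter almost fully without catalysis, so a good batch would look inactive. Weaker binding restores dependence on catalysis and preserves recruitment.
2. Prepare a matching catalytically dead fusion, because the enzyme-free plasmid underestimates background.
3. Compare both fusions at equal mCherry, since expression affects rescue. Proceed when only the active one is bright.
4. If background persists, replace R35Q with E103Q. Together they weaken binding too much.
5. Confirm that previously validated inhibitor lowers EGFP, so that a failed batch is interpretable.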